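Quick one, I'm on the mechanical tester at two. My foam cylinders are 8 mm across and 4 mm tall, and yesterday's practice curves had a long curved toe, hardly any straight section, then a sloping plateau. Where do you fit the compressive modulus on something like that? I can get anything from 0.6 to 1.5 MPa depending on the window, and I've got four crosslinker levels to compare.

Fit the steepest part after the toe and before the plateau, using the same rule for every specimen. I'd slide a window 5% strain wide (0.2 mm for you) along the curve and take the highest regression slope before the knee, excluding the final densification rise. A fixed strain range would mislead because toe length varies.

The long toe probably comes from uneven or nonparallel faces seating, since just 0.2 mm of mismatch takes up that whole window.

For this afternoon:

- Trim the faces flat and parallel, measure each height, and use a self-aligning platen if available.
- Apply the same small preload, around 0.05 to 0.1 N, provided that is well below the plateau load.
- Run at 0.4 mm/min to about 40% strain, ideally with five specimens per level, alternating between groups.
- Record a careful platen-to-platen run over the same force range to check machine compliance.

Afterward, extrapolate each fitted line to zero stress to set zero strain. Repeat the fits with 3% and 7% windows, and if the crosslinker ranking holds, your comparison is sound. Call the result an apparent compressive modulus, because such squat cylinders are sensitive to end effects.

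If some curves have no clear slope maximum, compare all four groups by stress at 20% strain from preload. Record densities too, since a 10% difference can shift foam modulus by about 20%.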